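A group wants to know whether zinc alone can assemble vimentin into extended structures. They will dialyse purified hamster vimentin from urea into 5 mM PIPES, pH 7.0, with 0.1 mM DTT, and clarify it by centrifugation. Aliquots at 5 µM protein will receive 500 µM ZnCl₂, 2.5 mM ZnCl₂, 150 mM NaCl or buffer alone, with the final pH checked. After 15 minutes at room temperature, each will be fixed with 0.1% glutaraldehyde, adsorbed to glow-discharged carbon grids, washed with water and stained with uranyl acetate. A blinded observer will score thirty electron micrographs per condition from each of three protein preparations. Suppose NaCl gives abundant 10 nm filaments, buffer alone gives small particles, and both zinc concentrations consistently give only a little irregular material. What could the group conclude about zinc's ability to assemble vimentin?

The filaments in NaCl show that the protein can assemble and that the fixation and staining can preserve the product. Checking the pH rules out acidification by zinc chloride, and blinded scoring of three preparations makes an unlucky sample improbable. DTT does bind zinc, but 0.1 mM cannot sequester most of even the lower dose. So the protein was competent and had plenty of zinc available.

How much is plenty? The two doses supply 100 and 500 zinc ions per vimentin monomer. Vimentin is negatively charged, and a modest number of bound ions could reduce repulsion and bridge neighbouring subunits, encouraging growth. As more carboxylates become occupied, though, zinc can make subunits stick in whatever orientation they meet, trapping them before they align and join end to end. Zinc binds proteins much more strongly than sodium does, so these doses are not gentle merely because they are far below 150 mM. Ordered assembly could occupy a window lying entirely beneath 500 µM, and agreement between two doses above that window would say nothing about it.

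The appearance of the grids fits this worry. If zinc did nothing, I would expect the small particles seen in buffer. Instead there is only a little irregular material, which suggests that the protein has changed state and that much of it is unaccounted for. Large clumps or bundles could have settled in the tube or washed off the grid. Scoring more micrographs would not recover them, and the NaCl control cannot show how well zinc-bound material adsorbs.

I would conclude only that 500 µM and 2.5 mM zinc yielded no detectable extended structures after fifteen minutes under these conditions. Even that describes only what stayed on the carbon. If most of the protein never reached the micrographs, the scraps that did cannot tell me the shape of the rest. Shapeless clumps and long, thick bundles could both leave nearly empty grids, and both would pellet in a centrifuge, yet they give opposite answers to the group's question. I therefore have no grounds for preferring aggregation, and need a view that involves no transfer or washing.

Anything large enough to settle should be visible by light microscopy. I would mix 5 µL of 10 µM vimentin with 5 µL of 1 mM or 5 mM ZnCl₂ directly on a slide, reproducing the original concentrations, then add a coverslip and survey it by differential interference contrast after fifteen minutes. A slide of zinc without protein would expose any mineral precipitate, and comparing pellet and supernatant from a parallel reaction would show how much vimentin had entered large material.

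Fibres would mean that zinc builds extended structures which the grids missed. If only clumps appeared, lower doses would then be worth exploring. Until the group has looked, zinc's ability to assemble vimentin remains undecided.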